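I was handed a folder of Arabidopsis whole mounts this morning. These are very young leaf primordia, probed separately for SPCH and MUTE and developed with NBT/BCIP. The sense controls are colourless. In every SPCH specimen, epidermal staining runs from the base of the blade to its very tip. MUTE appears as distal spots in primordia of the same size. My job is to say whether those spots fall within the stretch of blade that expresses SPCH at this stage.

Do I need anything beyond these pictures? Colour staining causes trouble when a conclusion rests on a pale region. Scattered SPCH cells above a dark basal zone can go unseen, so the domain comes out short and seems to avoid MUTE. For a boundary like that, I would want tyramide fluorescence and confocal stacks of cleared, wall-stained leaves.

Here, though, SPCH already reaches both ends of the blade. There is no blank stretch beyond it, and greater sensitivity could not extend the range past the tip. The colourless sense samples give me reason to trust the positive staining.

I'll score the existing images in the ordinary way. For each blade I'll measure its length, record the SPCH extent or MUTE spot positions as fractions of that length, and compare specimens of similar size. The figure will show both probes beside their controls.

My report will say that the MUTE spots lie within the SPCH-expressing region at this stage. I'll keep the wording regional, as the probes were on different leaves. No new hybridization is needed.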